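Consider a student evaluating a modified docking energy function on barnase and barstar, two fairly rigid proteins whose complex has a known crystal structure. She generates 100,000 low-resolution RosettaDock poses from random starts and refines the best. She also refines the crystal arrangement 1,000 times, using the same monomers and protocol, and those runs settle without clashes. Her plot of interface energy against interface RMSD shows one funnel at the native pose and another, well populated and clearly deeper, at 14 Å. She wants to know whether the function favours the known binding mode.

It does not, and she can record a failure now. Random-start docking misleads when the native appears to win, because short searches may never enter a deeper rival basin. Such an apparent pass calls for a replica-exchange search before refinement. Here, however, a deeper rival is already in hand, and further sampling could only add competitors. The native received identical refinement and settled without clashes, so the comparison is fair. She should read the plot as it stands and examine which energy terms favour the pose at 14 Å.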